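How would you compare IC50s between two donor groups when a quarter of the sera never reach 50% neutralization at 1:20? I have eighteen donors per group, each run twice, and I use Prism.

I would use a two-tailed Mann-Whitney test with one value per donor, keeping the non-neutralizers in as ties at the bottom. You know that their titers are below 20, which is enough to rank them. Dropping them would bias the comparison, and a t test would depend on whatever number you assigned them.

Fit each run with Prism's variable-slope dose-response model, with the plateaus constrained to 0 and 100% for normalized data, and express the result as a reciprocal dilution (ID50). Do not accept values extrapolated below 20. Take the geometric mean of each donor's two runs, so that n is 18 per group. Assign 10 to sera that miss 50% in both runs. If only one run misses, repeat the serum if you can, or use 10 for that run and call the donor negative if the mean is below 20, giving all negatives the same final value. Repeating any pair that differs by more than about threefold is also worthwhile.

Enter the values in a Column table and choose the unpaired nonparametric test. Current Prism versions calculate an exact P value that allows for ties. Plot every donor on a log axis, with a dotted line at 20 and open symbols for negatives. Report medians and interquartile ranges, writing "<20" where needed. The median is unaffected by the substitution as long as fewer than half of that group are negative.

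Also give the proportion reaching 50% in each group. Fisher's exact test compares these, but has little power at this size, so keep it secondary unless most of one group is negative.

If you need a fold difference with a confidence interval, or adjustment for age or time since exposure, use censored (Tobit) regression on log titers, for example with survreg in R. If many negatives show real partial inhibition, comparing the area under the neutralization curve in Prism will retain that information, provided all sera share the same dilution series.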